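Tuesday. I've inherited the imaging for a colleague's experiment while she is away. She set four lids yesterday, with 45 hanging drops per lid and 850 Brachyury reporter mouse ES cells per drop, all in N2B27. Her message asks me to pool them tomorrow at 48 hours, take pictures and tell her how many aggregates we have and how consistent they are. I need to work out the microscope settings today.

My first thought was 180 big spheres and a quick low-power scan. But that picture comes from drops with serum and LIF. Our N2B27 cultures give single aggregates too, but those sit in U-bottom wells. With N2B27 in drops, I should expect several apiece, in assorted sizes.

I only know that qualitatively, so the essential job is to look before I pool. I'll photograph ten drops across the four lids and average the counts to get k. Then I'm looking for 180 × k × whatever fraction survives transfer, with at most 850/k starting cells each on average.

If k were three, equal spheres would be about 70% as wide as I'd imagined, and some real ones would be smaller. I'll leave the objective, number of fields and debris limit open until I've seen them.

The little ones count, or I'd be manufacturing the consistency she's asking about. She'll get every diameter and the drop-by-drop tallies. If k is well above one and I find only 180, I'll check for fusion, loss or a harsh filter.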